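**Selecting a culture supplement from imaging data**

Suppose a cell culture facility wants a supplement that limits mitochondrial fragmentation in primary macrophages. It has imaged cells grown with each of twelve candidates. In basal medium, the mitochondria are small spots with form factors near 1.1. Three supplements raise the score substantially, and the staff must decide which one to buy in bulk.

Buying the top scorer could mean buying the supplement that fragments mitochondria most. Round organelles gain perimeter relative to area when they pinch or bud, so division can raise form factor as readily as lengthening can.

Base the purchase on size. Examine the shortlisted cultures and basal controls by electron microscopy at the screening time point, measuring the longest dimension of 100–150 profiles each across several donors. Compare distributions and donor means. Favor a supplement that yields longer profiles and continuous tubules, and set aside any that yields smaller profiles, however high its score.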